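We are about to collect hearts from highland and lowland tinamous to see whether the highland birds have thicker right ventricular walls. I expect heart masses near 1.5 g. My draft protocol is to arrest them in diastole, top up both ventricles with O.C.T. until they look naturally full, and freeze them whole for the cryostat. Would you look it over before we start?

Change the filling step. A naturally full heart can look perfect on the bench and then split along the right wall as it freezes, most likely because the O.C.T. expands while the muscle hardens. Even one beat's worth can do this.

1. Weigh each heart and calculate its stroke volume in millilitres as 0.175 × M^1.05, taking M in grams.
2. Deliver half of that to each ventricle. Your 1.5 g hearts need about 0.13 mL per chamber, roughly a third of an end-diastolic fill.
3. Rehearse on a few spares, since the best fraction has not been established. Go lower if walls split, and rule out leakage before adding more to a collapsed chamber. Use the same final fraction for both populations.
4. Align the long axis, freeze, and photograph the block with a scale every 500 micrometres.
5. In untorn hearts, find the two most apical consecutive sections retaining the muscular right atrioventricular valve, and average ten measurements along each free wall in both.
6. Compare populations after dividing by the equivalent diameter, 2 × √(A/π), using total section area A.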